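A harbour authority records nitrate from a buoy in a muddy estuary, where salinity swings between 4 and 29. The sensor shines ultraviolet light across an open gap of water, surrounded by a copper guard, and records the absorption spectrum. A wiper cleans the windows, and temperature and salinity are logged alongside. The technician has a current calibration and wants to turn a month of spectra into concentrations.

Copper at an intake lowers nitrate readings when detection relies on Griess dye, apparently because Cu(I) destroys the dye's diazonium precursor. This sensor measures nitrate's own light absorption, so that intermediate never exists and the guard can stay.

Absorbances add, so at each wavelength:

Absorbance = nitrate absorptivity × path length × concentration + sea salt absorbance + background.

Subtract the sea salt term using the logged salinity and temperature. Then fit the remainder with the calibrated nitrate spectrum and a smooth baseline. The fitted nitrate coefficient gives the concentration, as usual.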